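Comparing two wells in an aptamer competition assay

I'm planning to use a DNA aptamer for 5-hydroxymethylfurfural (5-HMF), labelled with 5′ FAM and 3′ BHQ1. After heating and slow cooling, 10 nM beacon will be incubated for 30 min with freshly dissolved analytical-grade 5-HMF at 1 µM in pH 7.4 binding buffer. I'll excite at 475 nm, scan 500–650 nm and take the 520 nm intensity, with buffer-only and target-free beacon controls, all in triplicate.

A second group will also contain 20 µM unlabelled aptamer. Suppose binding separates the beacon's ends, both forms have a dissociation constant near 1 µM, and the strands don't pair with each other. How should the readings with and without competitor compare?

Binding moves FAM away from BHQ1, so the rise at 520 nm above the target-free control follows the fraction of beacon bound. That fraction depends on the free 5-HMF concentration and equals free target divided by the sum of free target and Kd.

Without competitor, 10 nM beacon barely depletes 1 µM target. Free 5-HMF stays close to the Kd, and about half of the beacon is bound.

With 20 µM unlabelled aptamer, most of the target is captured by strands that give no signal. If T is free target in µM, mass balance gives T + 20T/(1 + T) = 1, so T is about 0.05 µM. Beacon occupancy falls to 0.05/1.05, or roughly 5%. Since the strands do not pair, the competitor will not open the beacon by hybridising to it.

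Could fluorescence from 5-HMF itself be mistaken for opening? It would have to absorb the 475 nm excitation light and emit near 520 nm. However, 5-HMF absorbs in the ultraviolet, with a maximum near 284 nm, and has essentially no absorption at 475 nm. Coloured products can form as it ages, but a fresh analytical-grade solution at 1 µM will contribute nothing appreciable beside FAM. The change in intensity can be read as beacon opening.

**The competitor wells should therefore be clearly dimmer, with roughly one tenth of the target-induced increase seen without competitor.** The raw intensities will differ by less than tenfold, because the closed beacon has some residual fluorescence in both groups. Expect beacon plus 5-HMF to read highest, the competitor wells to sit just above the target-free beacon, and buffer alone to read lowest.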